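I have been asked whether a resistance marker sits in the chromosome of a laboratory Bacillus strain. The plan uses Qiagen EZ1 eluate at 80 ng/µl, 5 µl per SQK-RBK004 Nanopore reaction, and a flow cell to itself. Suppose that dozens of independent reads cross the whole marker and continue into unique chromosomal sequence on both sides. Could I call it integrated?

A sizeable volume of extract is entering an enzyme reaction, and its other ingredients could hold that reaction back. Sheep nasal swab extracts do this to PCR, hiding infected animals that dilution reveals. Here, more than 2 µl of EZ1 eluate reportedly inhibits the rapid preparation, possibly because of sodium azide. For closing a genome, I would cap it there, since about 125 ng can suffice.

But inhibition misleads by removing evidence, and my conclusion would rest on reads that exist. A struggling transposase cannot invent the same two junctions dozens of times. I can run the 5 µl as planned and, given those spanning reads, report integration.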